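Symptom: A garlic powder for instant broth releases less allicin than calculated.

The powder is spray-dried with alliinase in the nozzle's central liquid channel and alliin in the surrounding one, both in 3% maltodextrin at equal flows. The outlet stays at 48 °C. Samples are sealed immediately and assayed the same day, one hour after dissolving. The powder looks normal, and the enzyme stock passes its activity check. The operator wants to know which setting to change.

The alliinase is entering the part of the droplet that dries last. Alliin probably diffuses into that wet core and is consumed before the powder forms, so expect a yield penalty of a fifth or more. Cooling the dryer further is unlikely to help, since the enzyme tolerates these conditions well.

Exchange the lines so that alliin runs inside and alliinase outside. To check the diagnosis, add fresh alliinase to a dissolved sample of the old batch. If allicin does not rise, substrate was already lost. If it rises, active enzyme was limiting.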